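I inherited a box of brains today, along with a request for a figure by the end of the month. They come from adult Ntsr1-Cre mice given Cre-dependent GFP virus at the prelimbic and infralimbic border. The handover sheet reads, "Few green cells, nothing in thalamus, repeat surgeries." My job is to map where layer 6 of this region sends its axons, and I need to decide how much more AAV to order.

These injections may have worked. Prefrontal results vary by lab: GN220 can label just a few layer 5a neurons projecting heavily to accumbens, while a line listed as GN209 can give mostly layer 6 and thalamic axons. Since the founder explanation is untested, I need to check both our records and our tissue. I'll immunostain GFP, count the cells, and see whether they sit in FoxP2-positive layer 6 or between the calbindin and Ctip2 bands, in 5a. Then I'll image accumbens alongside thalamus. More virus won't label layer 6 if Cre isn't there.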